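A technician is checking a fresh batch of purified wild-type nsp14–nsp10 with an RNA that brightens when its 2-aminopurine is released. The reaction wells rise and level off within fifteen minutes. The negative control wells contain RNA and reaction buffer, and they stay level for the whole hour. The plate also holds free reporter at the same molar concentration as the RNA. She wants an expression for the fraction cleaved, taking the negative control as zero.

Fluorescence sums contributions from incorporated and released reporter. With fraction x released, F = (1 − x)F_RNA + xF_free.

A control supplies F_RNA only if it cleaves nothing. That would need testing if it contained nsp14 D90A/E92A, whose inactivity labs dispute. You would then assay the separately purified mutant and nsp10 alone and together.

These control wells contain no enzyme, so residual catalysis cannot arise, and F_control = F_RNA. Rearranging gives x = (F − F_control)/(F_free − F_control). The technician can use her control as planned.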